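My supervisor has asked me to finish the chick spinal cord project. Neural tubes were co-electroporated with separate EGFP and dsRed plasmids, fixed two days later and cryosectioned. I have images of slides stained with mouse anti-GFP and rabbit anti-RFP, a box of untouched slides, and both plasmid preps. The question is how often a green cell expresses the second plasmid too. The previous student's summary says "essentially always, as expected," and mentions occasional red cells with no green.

I can't find any record of this anti-RFP being tried on tissue containing only EGFP. That matters, because some rabbit anti-RFPs recognize both proteins. If ours does, I'd get "essentially always" even from green cells with no dsRed. Matching our expectation therefore proves nothing, and the occasional red cells show only that dsRed makes no green signal. As far as I know, the warning rests on a qualitative observation with one antibody in cultured cells, and many are fine, so I need to test ours.

First I'll electroporate some embryos with EGFP alone and others with dsRed alone. They get the same fixation, full antibody mix and microscope settings as the originals. The deciding measurement is red intensity in the EGFP-only cords, from the faintest cells to the brightest.

If I see red there, I'll leave out the anti-RFP on neighboring sections. If the red vanishes, that antibody is the likely culprit. If it stays, I'll look into the secondaries, bleed-through and autofluorescence.

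A bad primary means buying another and rerunning both controls. I could also read native dsRed from the untouched slides, keeping anti-RFP off them, at the cost of some faint cells. To see native and antibody signals side by side, I'll need a far-red secondary, because a red one would mix with dsRed's emission.

Then I'll choose cutoffs from the controls and recount, making sure EGFP-only cells come out negative for red while dsRed-only cells still register.

How wrong could the old count be? If a fraction c of EGFP-only cells scores red and observed overlap is f, the true fraction is (f − c)/(1 − c), provided EGFP levels are similar and all dsRed is detected. Supposing f were 0.94 and c were 0.8, that would be just 0.7. With c close to one, the arithmetic becomes unreliable and I'd have to restain.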